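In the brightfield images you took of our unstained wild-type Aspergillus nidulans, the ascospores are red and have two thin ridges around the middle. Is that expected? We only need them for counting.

Yes, that's just how they should look. Wild-type A. nidulans ascospores are naturally red and lens-shaped, with two equatorial crests. The crests can look like a single rim when a spore lies flat, so count both views. You don't need a stain.

1. Vortex the spores in about 0.05% Tween 80 to break up asci and clumps.
2. Load a haemocytometer, let them settle for a few minutes and count at least 200 at 400×, leaving out the smaller, round conidia and the much larger, thick-walled Hülle cells.
3. For a standard 0.1 mm deep chamber, multiply the mean count per 1 mm square by 10,000 and by your dilution factor to get spores per ml.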